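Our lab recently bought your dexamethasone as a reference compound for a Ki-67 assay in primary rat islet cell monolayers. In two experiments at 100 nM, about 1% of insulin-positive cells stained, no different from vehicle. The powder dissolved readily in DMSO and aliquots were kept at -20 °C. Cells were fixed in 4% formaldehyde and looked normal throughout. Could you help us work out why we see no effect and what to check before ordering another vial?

The likeliest explanation is the culture conditions, so please hold off on another vial. Your storage sounds fine, and 100 nM is ample to activate the receptor. However, dexamethasone is a conditional beta cell mitogen and can also suppress replication.

First, check timing and medium. Short exposures, low glucose or a late first dose could all give a flat result, and serum adds steroids of its own. Purified adult rat beta cells kept serum-free can stop responding to glucocorticoids by day 6 while looking normal. Mixed islet cultures may differ, so if you dosed after day 3, compare that schedule with an early start. We suggest starting the day after plating, in serum-free medium with albumin and about 10 mM glucose. Compare 10, 100 and 1,000 nM with matched DMSO at 0.1% or less, renewing every two to three days, and fix after six days, since DNA synthesis takes about three days to begin. Use young adult rats, as neonatal or aged cells may not respond.

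Second, Ki-67 is a snapshot and can miss a brief wave of division. Add 10 µM EdU for the final 72 hours and score at least 2,000 insulin-positive cells per condition. Include 10 µM harmine to show that the cells can respond, and use it as your reference if the steroid stays negative.

The quickest test of the vial is qPCR for Fkbp5 after about six hours of treatment. Clear induction means the compound is active. If there is none, try a freshly made stock, then send us the lot number and results so we can investigate.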